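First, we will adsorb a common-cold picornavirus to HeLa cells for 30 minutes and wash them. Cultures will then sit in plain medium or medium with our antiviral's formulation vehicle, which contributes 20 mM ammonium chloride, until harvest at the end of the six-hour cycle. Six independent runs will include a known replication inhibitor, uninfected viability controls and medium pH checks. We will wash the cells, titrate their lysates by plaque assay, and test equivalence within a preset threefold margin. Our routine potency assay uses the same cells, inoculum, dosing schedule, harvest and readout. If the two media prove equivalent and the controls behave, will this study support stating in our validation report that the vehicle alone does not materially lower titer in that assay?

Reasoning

Ammonium chloride is a weak base that raises endosomal pH, and many rhinoviruses need endosomal acid to uncoat. At 20 mM it could therefore lower the yield. However, it arrives only after 30 minutes of adsorption, when some virus may already have passed the sensitive step, so equivalence might depend on that timing. This would matter for a claim that the vehicle has no effect on entry, or for an assay involving pretreatment or several rounds of infection. The proposed statement concerns one assay with the same cells, inoculum and schedule. Any step that escapes the vehicle in this study also escapes it in routine use, and any substantial inhibition would prevent a finding of equivalence.

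A false match could also arise if the plaques came mostly from leftover inoculum, since both arms would then sit at the same floor regardless of replication. The known inhibitor tests this directly. If it lowers titer as expected, the untreated signal must largely represent new virus, and the assay has room to show a fall.

Vehicle carried into the plaque assay could suppress plaque formation, but the cells are washed and the lysates are diluted for titration. Even without washing, a hundredfold dilution would leave only 0.2 mM, too little to neutralize endosomes appreciably. Toxicity and shifts in medium pH have their own controls.

Noise might hide a real reduction in an ordinary significance test, but equivalence requires the confidence interval to fit inside the margin. Threefold is about 0.48 log units. If the paired differences had a standard deviation of 0.2 log, for illustration, six runs would give a 90% interval of about 0.16 log on either side of the mean. Greater scatter would make equivalence harder to establish.

Yes, equivalence with well-behaved controls would support, with high confidence, the statement that the vehicle alone does not materially lower titer in that assay, as defined by the threefold margin. The study should go ahead as planned.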